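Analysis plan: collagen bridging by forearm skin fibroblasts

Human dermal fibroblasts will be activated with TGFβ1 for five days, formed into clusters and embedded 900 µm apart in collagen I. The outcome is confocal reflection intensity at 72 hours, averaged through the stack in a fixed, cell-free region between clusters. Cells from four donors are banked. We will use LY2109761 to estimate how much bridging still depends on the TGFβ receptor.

Design. A single high dose could conceal receptor dependence, because this inhibitor can suppress remodeling around 2 µM but drive it through MEK–ERK at 20 µM, despite SMAD silencing and normal viability. Each donor will therefore be tested at 0, 0.25, 0.74, 2.2, 6.7 and 20 µM, both with and without TGFβ1. Pretreatment will last 90 minutes, with 0.2% DMSO throughout.

Primary analysis. Provided TGFβ1 alone (T) clearly exceeds vehicle (C), inhibition will be (T − D)/(T − C), where D is TGFβ1 plus drug. Doses will be plotted individually, since a monotonic fit would hide a rebound. Inhibitor-only signal above C will count as drug-induced remodeling.

Decision rule. Dependence will be estimated at the lowest dose that silences SMAD and reduces bridging without increasing cell death or the ratio of phospho-ERK to total ERK. Bridging that returns at higher doses will not be attributed to persistent activation. The turning point is poorly established, so we will locate it for each donor.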